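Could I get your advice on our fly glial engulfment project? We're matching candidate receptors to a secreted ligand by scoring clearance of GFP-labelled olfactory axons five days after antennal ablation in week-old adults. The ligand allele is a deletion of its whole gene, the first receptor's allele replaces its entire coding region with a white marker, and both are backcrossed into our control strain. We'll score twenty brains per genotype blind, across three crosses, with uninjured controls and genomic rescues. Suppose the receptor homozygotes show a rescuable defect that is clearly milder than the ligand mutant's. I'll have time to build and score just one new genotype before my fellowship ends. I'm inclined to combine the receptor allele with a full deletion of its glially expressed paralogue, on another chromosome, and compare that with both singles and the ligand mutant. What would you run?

A milder receptor phenotype suggests that the ligand has another route into glia, and a glially expressed paralogue is a sensible suspect. Residual receptor activity is a poor explanation, since the whole coding region is gone. That also makes compensation triggered by decay of a mutant transcript unlikely, and maternal product should hardly matter in week-old adults.

The receptor mutants carry a white marker that your controls may lack, but the rescued flies retain it, so restored clearance argues strongly against the marker or a linked mutation causing the defect. Uninjured brains should reveal differences in starting axon number or GFP brightness that could pass for slow clearance. The paralogue deletion is the one component you haven't described as backcrossed. If it brings in modifiers, the double could look worse for reasons unrelated to redundancy, although I think that risk is modest.

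The serious alternative is a ligand and receptor double, which asks whether the receptor acts independently of the ligand. However, if the ligand mutant already retains most of its debris at day five, a lack of enhancement would tell you little. Even a clean result would leave the difference in severity unexplained. Your cross addresses that difference directly, and separate chromosomes make it straightforward to build.

I would run the receptor and paralogue double as you propose, scored blind alongside both singles and the ligand mutant, using a paralogue deletion backcrossed into your control strain. If the double exceeds both singles and approaches the ligand mutant, that supports the two receptors sharing the ligand's function, though it would not prove binding or exclude parallel pathways. No enhancement would point away from this paralogue, while a defect beyond the ligand mutant's would suggest that the receptors also respond to something else.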